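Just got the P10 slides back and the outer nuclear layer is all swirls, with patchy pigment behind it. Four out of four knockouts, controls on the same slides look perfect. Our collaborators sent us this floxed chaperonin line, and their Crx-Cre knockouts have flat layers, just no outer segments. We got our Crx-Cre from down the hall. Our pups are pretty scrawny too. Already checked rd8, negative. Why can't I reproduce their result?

My best bet is that you have the 12-kb promoter Crx-Cre and they have the more restricted 219-kb BAC-Crx-Cre. The 12-kb line also deletes in pigment epithelium and parts of the brain, which need chaperonin too. Patchy pigment suggests deletion in the pigment epithelium, a plausible but unproven cause of the swirls, and scrawny pups suggest deletion outside the eye. Ask both labs exactly which construct they have.

Test for the recombined allele in pigment epithelium, brain and tail, and stain eyecup flat mounts with phalloidin. An Ai14 cross will map Cre activity without retinal carryover confusing things. The BAC line should leave the pigment epithelium unlabeled.

Next likeliest is germline recombination producing flox/null pups. Look for the deleted band in Cre-negative littermates, and switch the Cre parent if it appears. Cre toxicity is also possible, so section a Cre-only eye and keep the transgene hemizygous.

Request your collaborators' own Cre males now, confirming that they are BAC-Crx-Cre. If the swirls persist with those, backcross onto their background.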